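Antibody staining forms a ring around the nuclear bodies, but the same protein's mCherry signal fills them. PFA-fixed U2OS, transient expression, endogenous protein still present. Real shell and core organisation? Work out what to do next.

My bet is an antibody accessibility artefact. Dense, crosslinked nuclear bodies often stain only at their surface, whereas mCherry reports protein throughout. Overexpression makes this worse by enlarging the bodies and soaking up antibody at the rim.

The quickest test is to stain the transfected cells with anti-mCherry and a far-red secondary. A ring around a filled mCherry signal shows that antibodies are missing protein you know is there. Include untransfected cells stained with your original antibody, and compare line profiles through single confocal sections. Rings mainly in large, bright bodies also favour poor access.

To improve penetration, try 2% PFA for 10 minutes, then 0.5% Triton for 15 minutes and primary overnight at 4°C. In parallel, try methanol for 10 minutes at −20°C, although it can dim mCherry. A labelled anti-RFP nanobody is a useful smaller probe.

If anti-mCherry fills the bodies but your antibody still gives rings, its epitope may be masked in the core, so try one against another region. Less likely, endogenous protein coats a core of overexpressed fusion.

I would only claim a shell if it persisted at native levels without antibodies, ideally by live super-resolution imaging of a monomeric fluorescent knock-in, with a second marker occupying the core.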